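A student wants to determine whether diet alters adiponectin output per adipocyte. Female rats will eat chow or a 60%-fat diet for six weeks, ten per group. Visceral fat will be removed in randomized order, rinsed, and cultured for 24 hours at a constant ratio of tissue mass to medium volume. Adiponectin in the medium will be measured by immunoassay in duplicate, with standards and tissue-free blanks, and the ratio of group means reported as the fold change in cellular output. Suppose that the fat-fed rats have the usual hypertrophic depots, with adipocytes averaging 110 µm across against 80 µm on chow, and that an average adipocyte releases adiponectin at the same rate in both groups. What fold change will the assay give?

The assay measures adiponectin concentration in the medium, which depends on the release rate per cell and the number of cells per millilitre. Fixing the ratio of tissue mass to medium volume fixes cell number only if the cells are the same size in both groups.

Adipose tissue mass is mostly lipid, so the mass of an adipocyte scales approximately with the cube of its diameter. A 110 µm cell has (110/80)³, or about 2.6 times, the volume of an 80 µm cell. A gram of fat from the fat-fed rats therefore holds only about 38% as many adipocytes. This effect is large enough to dominate the result, and standards and blanks cannot reveal it because the concentrations themselves are measured correctly.

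Unequal cellular protein per gram is a related concern, but dividing by protein would not reliably repair the comparison. Larger adipocytes can contain more protein each, and stromal, vascular and immune cells contribute protein while making little adiponectin. Total DNA has the same problem with other cell types. Differences in the adipocyte share of tissue mass could also shift the ratio, but probably only modestly, since adipocytes make up most of the mass in both groups. They would not offset a 2.6-fold difference in cell volume.

The assay should therefore give a fat-fed to chow ratio of roughly 0.38, an apparent fall of about 60%, although the true fold change per adipocyte is 1.0. That figure describes output per gram of tissue. To obtain output per cell, the student should measure adipocyte sizes and lipid content in a matched sample from each rat, estimate cell number as lipid mass divided by mean lipid mass per cell, and divide the adiponectin released by that number. Mean cell volume should be calculated from the individual cubed diameters.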